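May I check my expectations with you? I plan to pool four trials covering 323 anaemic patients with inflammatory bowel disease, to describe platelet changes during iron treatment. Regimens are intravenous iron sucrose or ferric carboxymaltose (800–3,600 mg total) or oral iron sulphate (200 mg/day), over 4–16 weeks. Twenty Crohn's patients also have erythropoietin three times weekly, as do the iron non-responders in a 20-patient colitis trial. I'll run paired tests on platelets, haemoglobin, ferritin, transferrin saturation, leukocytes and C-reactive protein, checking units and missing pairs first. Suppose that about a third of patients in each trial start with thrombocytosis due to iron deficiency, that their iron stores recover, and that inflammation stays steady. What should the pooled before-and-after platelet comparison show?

The count begins in the marrow, where iron deficiency favours platelet production. Restoring iron removes that drive, and because platelets circulate for only about 7 to 10 days, the excess should clear within your 4 to 16 weeks. Steady inflammation means the other main stimulus stays put, and there is no reason to expect a systematic change in splenic pooling or consumption.

Erythropoietin could interfere, since it can raise platelets modestly, either directly or by drawing down available iron. However, at most 40 of your 323 patients receive it, about 12%. As a rough illustration, if the third with thrombocytosis fall by 150 × 10⁹/L and nobody else changes, the pooled mean falls by 50. Cancelling that would take an extra rise of about 400 in every erythropoietin recipient, which is implausible with recovering iron stores. Even a shift of 50 in either direction in those patients moves the pooled mean by only about 6, so it could neither hide nor produce the effect.

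At the analyser, very small red cells can be counted as platelets, exaggerating the baseline and hence the fall. That mainly matters in extreme microcytosis and is unlikely to contribute much across this cohort. At the final averaging step, patients with normal baseline counts dilute the change, but they remain in the analysis, and many will fall slightly too. Using all complete pairs also avoids the regression to the mean that selecting only high starters would introduce.

You should see a clear fall in the pooled platelet count, roughly several tens of 10⁹/L, with the largest drops and frequent normalisation among those starting with thrombocytosis. Haemoglobin, ferritin and transferrin saturation should rise, while C-reactive protein and leukocytes change little. That pattern supports correction of iron-deficiency thrombocytosis, and excluding the erythropoietin recipients should leave it essentially unchanged.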